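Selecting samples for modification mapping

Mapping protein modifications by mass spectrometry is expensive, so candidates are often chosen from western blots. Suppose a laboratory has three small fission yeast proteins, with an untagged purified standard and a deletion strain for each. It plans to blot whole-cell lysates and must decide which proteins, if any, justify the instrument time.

The usual first move is to choose whichever protein runs furthest above its pure standard. That risks paying to map a shift caused by the sample. Whole-cell lysate slows CfaB in E. coli, and in yeast the same effect is a possibility to control for. Mix 500 ng of each standard into its deletion lysate, matching the test sample's buffer, cell density and loaded volume, and run it beside 500 ng alone. Shortlist on mobility only those proteins whose bands are absent from plain deletion lysate and remain offset from the mixture.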